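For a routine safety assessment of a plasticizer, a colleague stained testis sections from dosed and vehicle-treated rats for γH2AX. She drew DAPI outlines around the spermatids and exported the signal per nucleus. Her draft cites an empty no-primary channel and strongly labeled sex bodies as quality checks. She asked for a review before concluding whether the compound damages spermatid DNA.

Add an acrosome marker, such as peanut agglutinin, and look for overlap with γH2AX in single optical sections at every stage scored. Acrosomal cross-reactivity is only a suspicion from mice, where labs report conflicting round-spermatid staining, so these rats need their own check. Both quality checks would pass even if the antibody bound acrosomes. Where the signals coincide, remove the acrosome, widened by measured blur, from the nuclear outline. Elsewhere, leave outlines intact. Match developmental steps between dose groups, because elongating spermatids normally produce γH2AX while repackaging their chromatin.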